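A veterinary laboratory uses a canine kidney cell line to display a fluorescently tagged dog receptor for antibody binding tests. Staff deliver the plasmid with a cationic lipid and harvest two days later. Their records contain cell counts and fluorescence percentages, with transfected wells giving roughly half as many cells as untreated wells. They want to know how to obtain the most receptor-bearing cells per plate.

A useful cell must be present, alive, and expressing. Therefore, yield = total cells × viable fraction × positive fraction among viable cells, measured on floating and attached cells combined.

Lipid-DNA complexes deliver the gene, but they can also activate caspases, which dismantle the cell by apoptosis. This lowers the living count. If plasmid recipients die preferentially, it lowers the positive fraction too, although that explanation is unproven. Adding more complexes risks more death, and serum does not necessarily prevent it.

It follows that caspases should be blocked before exposure and kept blocked, which can substantially improve both survival and expression. Supply the pan-caspase inhibitor Q-VD-OPh at 100 µM in complete medium, 20 minutes ahead of the complexes, and maintain it through the 48-hour harvest. A 1:500 dilution of 50 mM DMSO stock gives this dose.

The benefit is unestablished in dog cells, so compare yields in triplicate against 0.2% DMSO and untransfected wells. Check whether 10 or 30 µM suffices, and avoid this treatment when investigating anything caspase-dependent.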